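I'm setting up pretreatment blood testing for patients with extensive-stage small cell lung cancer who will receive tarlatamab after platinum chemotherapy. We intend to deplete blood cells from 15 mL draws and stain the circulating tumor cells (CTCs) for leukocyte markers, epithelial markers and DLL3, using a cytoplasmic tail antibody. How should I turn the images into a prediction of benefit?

Reserve cells for restaining and RNA. Fix the rest in 0.5% paraformaldehyde for 10 minutes and stain at 0.375 μg/mL, titrating your DLL3 reagent. Count as CTCs all cells without leukocyte markers that show DLL3, epithelial markers or both, then calculate the DLL3-positive fraction.

At 25% or above, expect response or stable disease. Below that, about three in four patients progress. However, a tumor can respond despite numerous negative CTCs, and your antibody doesn't examine the extracellular domain that tarlatamab binds.

Whenever negative cells are plentiful, stain split aliquots with the tail antibody and a validated extracellular one, alongside positive and negative lines.

If only the extracellular stain is positive, the tail assay has missed DLL3, with altered splicing the chief suspect. Sequence the transcript's tail-encoding region and try an antibody matched to the drug's site, with a revalidated cutoff.

If both are negative, the finding covers only those cells, so consider tissue testing when treatment hinges on it.

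Either way, report "DLL3 cytoplasmic epitope not detected", and don't deny anyone tarlatamab on that stain alone.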